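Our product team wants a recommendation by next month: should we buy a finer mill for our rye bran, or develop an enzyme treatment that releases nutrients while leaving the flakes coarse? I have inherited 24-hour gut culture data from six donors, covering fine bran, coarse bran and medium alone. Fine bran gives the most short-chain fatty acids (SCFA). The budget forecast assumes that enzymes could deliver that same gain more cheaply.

Every particle in this dataset is also food. I therefore can't tell how much of the milling gain comes from nutrient release, which is the part the enzymes are meant to copy. Inert particles can increase SCFA modestly, especially fine ones, even after a day in 5% glucose. Coarse flakes might miss that benefit.

Before recommending anything, I'll request washed beads in both bran sizes, at 0, 20, 100 and 500 mg per 2 mL, with our six donors. These cultures must all be fed, or a flat result would be uninformative. One set gets 5% glucose, and another gets enough to approximate the bran yields.

I'll fit SCFA ~ bead size + bead mass + (1 | donor) and compare the bead and bran size gaps at similar surface area. Sterile and inoculated pH readings, plus a second material, should help flag alkali from glass. Neither those checks nor the matching is validated, and other labs report mixed effects, so I need our own estimate.

If beads reproduce an appreciable share, I'll lower the enzyme forecast and present it as a range that applies only to cultures.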